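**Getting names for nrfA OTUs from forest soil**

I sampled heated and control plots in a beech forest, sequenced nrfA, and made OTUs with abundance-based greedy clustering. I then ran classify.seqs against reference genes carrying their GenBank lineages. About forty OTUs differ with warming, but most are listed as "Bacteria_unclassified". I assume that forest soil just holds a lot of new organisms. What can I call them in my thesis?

They may have close relatives in your database. Similar nrfA sequences belong to different phyla, which divides the classifier's votes below Bacteria.

Determine each reference copy's clade from a protein tree containing published clade members. Put that clade before every rank (`CladeX_Bacteria;CladeX_Phylum;` through genus), so that votes can converge on it. Recluster with OptiClust at 97%, as greedy clustering can blur names and warming effects, then reclassify and retest.

Call each OTU by its clade and deepest supported taxon. Extra assignments are not guaranteed correct, so check errors with held-out references.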